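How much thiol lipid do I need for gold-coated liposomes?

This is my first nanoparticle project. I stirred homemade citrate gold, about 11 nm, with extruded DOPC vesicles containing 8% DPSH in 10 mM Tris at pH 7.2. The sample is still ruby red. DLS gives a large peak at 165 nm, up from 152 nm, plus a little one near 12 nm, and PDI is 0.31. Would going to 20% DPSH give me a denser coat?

More DPSH is unlikely to help, because every added thiol comes with a negatively charged phosphate. Your membrane already repels the negative citrate particles, and Au–S bonds cannot form across that gap. What you need is a positive membrane.

You probably have very little coating now. The small peak matches free gold, and the high PDI fits a mixture. Fitting can push the large peak upward even when nothing binds. Check your Z-average, which tends to fall below the bare vesicle value when gold stays loose. Adding salt to screen the repulsion risks aggregating the colloid, so try this instead.

1. Take a zeta reading of the vesicles in your Tris. Expect it to be negative by a few tens of millivolts.
2. Make a new film from 65 parts DOPC, 25 parts cationic DOTAP and 10 parts DPSH by mass. Hydrate, extrude and confirm a positive reading.
3. Put 220 µL of gold (roughly 1 mM in atoms) on the stirrer and pipette in 100 µL of the 3 mg/mL vesicles.
4. Leave it stirring on the bench for two hours.
5. Try ratios on either side, since these amounts rest on few formulations and one gold size. Use the most gold you can without clumping.
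6. Run both starting materials beside the product. Success means a Z-average gain of about 15–45 nm, no small peak or aggregates, and PDI no higher than about 0.2. Zeta should sink to around +15 mV, and the plasmon band should redshift about 10 nm once you subtract the vesicle spectrum.

If DOTAP is forbidden, bring 9 mg/mL vesicles to positive zeta with 1 M HCl, which may take pH 2. Add them at the same volume ratio, 50 µL every three minutes, stir for two hours, dialyze overnight in cold Tris and recheck the pH. Don't acidify the colloid by itself, or it will clump.

Neither route guarantees full coverage. Also, DOTAP holds gold unaided, so include DPSH-free vesicles before calling the link covalent.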